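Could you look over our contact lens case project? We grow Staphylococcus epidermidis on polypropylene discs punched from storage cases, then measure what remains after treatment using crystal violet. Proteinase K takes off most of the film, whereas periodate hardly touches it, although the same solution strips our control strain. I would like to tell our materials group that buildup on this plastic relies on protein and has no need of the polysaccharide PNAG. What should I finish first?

First try dispersin B, an enzyme that cuts PNAG. A film can need both PNAG and protein and still survive periodate, even when your control comes off, so your claim is not yet supported.

1. Wash fresh sets of discs. Give one dispersin B (20 µg/ml, 30 minutes, 30°C) and another proteinase K (100 µg/ml, two hours, 37°C), with buffer-only discs for each.
2. Stain, subtract the reading from sterile polypropylene, and compute percent loss as 100 × (1 − treated/control). Use replicates and strains with and without PNAG dependence to decide what counts as a response.
3. Dot blot cell extracts with anti-PNAG antibody.
4. Keep a periodate set too. Some labs find all their S. epidermidis biofilms sensitive to it, and behavior in wells may not carry over to your discs. A blot-positive film that dispersin B removes and periodate leaves would show that the problem applies here.

If both enzymes strip the discs, tell the materials group that the matrix is mixed. Your proposed statement holds if only the protease works and the blot is negative.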